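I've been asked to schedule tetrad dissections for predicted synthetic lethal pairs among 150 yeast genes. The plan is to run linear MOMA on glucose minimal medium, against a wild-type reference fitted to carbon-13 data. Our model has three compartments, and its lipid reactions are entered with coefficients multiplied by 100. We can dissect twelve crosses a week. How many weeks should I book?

The booking depends on the length of the list, and the list comes from minimizing a sum of flux changes. Are those terms in comparable units? Each flux counts runs of a reaction as somebody chose to write it. When terms with arbitrary units are added, the units become weights, and an optimizer protects whichever terms happen to be numerically large.

Our lipid fluxes are a hundredth of their usual size, so changing them costs a hundredth as much. The solver will favour adjustments there to spare other pathways. I can't tell whether growth will come out high or low, but discrepancies build up with multiple deletions. I could spend weeks on pairs that are lethal only in this notation, and miss others.

So MOMA can give different lethal lists for chemically identical models, and I should minimize changes in metabolite turnover, where coefficient times flux cancels the scale. I'll split reversible reactions in both model and reference, total the production of each intracellular metabolite, cofactors included, and minimize the summed absolute differences from wild type. Then I'll divide the lipid coefficients by 100, multiply their bounds and reference fluxes by 100, and confirm that growth and the optimal distance stay put. Once they do, I'll count the lethal pairs and book a week per twelve.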